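Read hastily, a low count of fluorescently tagged DNA breaks means little damage. But the tagging enzyme also accepts natural nucleotides, and probably adds them so much faster that some broken ends never receive dye. The recipe itself can lower the count.

My other reading was on tethering enzymes to yeast oil droplets. Tether several, and output can fall below that of the best single one, probably through crowding. Both warn me that performance depends on who else wants the same place.

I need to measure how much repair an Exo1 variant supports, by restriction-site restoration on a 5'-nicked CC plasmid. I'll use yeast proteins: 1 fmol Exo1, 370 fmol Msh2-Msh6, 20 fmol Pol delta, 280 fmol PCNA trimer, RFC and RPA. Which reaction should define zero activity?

My candidate blanks differ in how many proteins want one fixed partner, and fewer takers usually means more activity for each. PCNA is my DNA end or droplet, and Pol delta, restoring the site by displacement, is the user liable to lose out to Msh2-Msh6. A zero taken without Msh2-Msh6 would sit too high and could make a weak variant look dead.

Competition is unproven, but the behaviour is known. With Msh2-Msh6 slightly outnumbering PCNA, as mine does, displacement all but disappears. This takes PCNA interaction and doesn't require mispair binding. I should see product from the polymerase mix, almost none after adding Msh2-Msh6, and recovery with working Exo1. I'll take the middle reaction as zero, include wild-type Exo1, and count mature product separately from the slower, flap-bearing fragment that marks displacement.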